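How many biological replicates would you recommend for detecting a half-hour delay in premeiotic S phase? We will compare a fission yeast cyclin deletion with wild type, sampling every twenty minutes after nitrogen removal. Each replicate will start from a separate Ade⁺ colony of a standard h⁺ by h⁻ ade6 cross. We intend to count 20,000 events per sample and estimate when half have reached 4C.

Look first at the denominator in "half". It includes every cell that passed selection, yet the selection doesn't test the capacity you are timing. If a population contains members that never start, it reaches any fixed percentage late, even when the others move at normal speed.

In your cultures, cells expressing just one mating type should linger at 2C, pushing the halfway time later. Mated cells add to the higher peaks and can pull it earlier. Both probably arise because mat1 still switches. A difference in this mixture could create or conceal your delay, and more replicates won't remove a consistent bias.

Make both genotypes from mat1-P H1Δ17 and mat1-M H1Δ17 parents, in which switching is blocked. Tag the two alleles with linked natMX and hphMX, respectively, and use a third marker for the cyclin deletion in both mutant parents. After a day's mating on malt extract, select on both antibiotics. These cultures are more uniform, though not necessarily tightly synchronous, so I can't give a replicate number in advance. Run a pilot with three fresh double-resistant colonies per genotype, and calculate it from the spread of their halfway times.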